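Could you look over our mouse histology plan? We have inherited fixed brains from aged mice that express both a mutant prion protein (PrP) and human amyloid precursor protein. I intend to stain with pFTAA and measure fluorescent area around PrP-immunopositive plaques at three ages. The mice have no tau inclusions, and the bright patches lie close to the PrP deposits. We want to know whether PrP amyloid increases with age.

The human amyloid precursor protein matters here, because it could supply amyloid-β (Aβ) around your plaques. Nearby fluorescence need not come from PrP, even without tau. In human F198S cerebellum, pFTAA and HS-84 can miss real PrP cores while lighting rims that are probably Aβ, although both label A117V plaques. That evidence is slim and may not apply to your mice, so run a pilot.

1. For each region, stain serial sections with pFTAA, thioflavin S, mid-region PrP antibody and Aβ antibody. Avoid terminal PrP antibodies, which miss cores, and omit formic acid from dye sections.
2. Add known pFTAA-positive tissue to the run.
3. Identify cores by thioflavin S and PrP together, then ask whether pFTAA fills or merely surrounds them. This decides whether you can use it. If cores stay dark, switch to thioflavin S.
4. Check Aβ in every mouse, confirm rims by double labelling, and exclude them from either dye's masks.
5. Plot 100 × confirmed core area / sampled tissue area against age, keeping total PrP immunostaining separate.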